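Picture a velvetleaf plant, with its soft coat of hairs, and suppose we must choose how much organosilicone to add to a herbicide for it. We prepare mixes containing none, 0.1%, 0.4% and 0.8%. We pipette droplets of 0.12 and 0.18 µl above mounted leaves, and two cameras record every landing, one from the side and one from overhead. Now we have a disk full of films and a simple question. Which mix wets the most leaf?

Rank the mixes by the area they wet, comparing equal volumes of liquid, and calculate any reference diameter from that volume.

Your textbook offers the spreading factor, beta, which is spread diameter over the diameter photographed before impact. That assumes the falling sphere is liquid all the way through. But a pipetted surfactant droplet can hold bubbles, and they seem commoner in stronger mixes and bigger droplets. For a given footprint, an air fraction φ multiplies beta by the cube root of 1 − φ. A quarter air costs you nearly a tenth of the score. So beta can go down while coverage goes up, and it can do so very reproducibly.

Here is the procedure. Separate the two volumes and hold release height constant, because size and speed each interact with concentration. Work out Dₗ = (6V/π)^(1/3), which gives about 0.61 and 0.70 millimetres. Now examine the falling droplets for bubbles, and measure their diameter, D₀. Where it exceeds Dₗ by more than the variation in your surfactant-free mix, flag the droplet and estimate φ as 1 − (Dₗ/D₀)³.

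Then comes the measurement that matters most. Choose one time when all the footprints have settled, and outline their areas from overhead. If that camera failed, πD²/4 from the side will approximate a round patch. Rank those areas, and state the improvement from each concentration to the next, since it may dwindle. Should you want a pure number, take √(4A/π)/Dₗ.

Check yourself by plotting area, beta, D₀ and bubble frequency against concentration. Does D₀ grow as beta shrinks? Suspect the denominator. Are droplets oversized without bubbles? Weigh a batch. Repeat the ranking on bubble-free droplets too, because a bursting film can add coverage.

Remember that the bubble observations are qualitative, from a single surfactant and leaf species, so look at your own films. More surfactant will not always cover more, and nozzle sprays, retention and weed control may rank differently.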